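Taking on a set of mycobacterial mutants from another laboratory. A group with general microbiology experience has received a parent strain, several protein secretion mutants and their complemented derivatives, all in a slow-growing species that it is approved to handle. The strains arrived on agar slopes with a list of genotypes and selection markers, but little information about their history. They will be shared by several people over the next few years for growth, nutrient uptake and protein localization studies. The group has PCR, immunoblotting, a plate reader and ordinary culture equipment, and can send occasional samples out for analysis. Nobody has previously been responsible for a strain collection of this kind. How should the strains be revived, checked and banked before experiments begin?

Bank first, with as few passages as possible, then check the banked material, because mycobacteria readily lose envelope lipids such as PDIM during subculture.

Assuming standard media suit your species, inoculate a sweep from each slope into 7H9 with OADC, glycerol and 0.05% Tween 80, plus the appropriate antibiotic. Use 30°C for M. marinum or 37°C for BCG. Streak 7H10 for morphology and blood agar for contaminants. At OD600 0.6 to 0.8, freeze about five master vials in 15 to 20% glycerol at -80°C. Expand one into twenty or more working vials. If colonies look mixed, bank and test several separately.

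From a working vial, confirm each deletion and complementing construct by PCR. Compare growth, and blot for a secreted substrate, with GroEL2 as a lysis control. Send every strain for genome sequencing if affordable, or at least the parent and mutants, and have PDIM checked if your species makes it, since its loss alters permeability and could confound uptake results.

If any mutants lack an ESX-5 core gene, first compare parent, mutant and complement using ampicillin plus clavulanic acid discs. These genes are normally essential, so isolating mutants favors leaky envelopes, sometimes with normal PDIM. Larger zones in both mutant and complement, despite restored secretion, suggest a background defect that could mask uptake differences.

Ask the donor now for plasmid maps, the exact parent of each mutant and any added porin genes, such as mspA. Put one person in charge of the masters and a record of lots, passages and results. Keep duplicates in another freezer, and have everyone start each experimental series from a fresh working vial.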